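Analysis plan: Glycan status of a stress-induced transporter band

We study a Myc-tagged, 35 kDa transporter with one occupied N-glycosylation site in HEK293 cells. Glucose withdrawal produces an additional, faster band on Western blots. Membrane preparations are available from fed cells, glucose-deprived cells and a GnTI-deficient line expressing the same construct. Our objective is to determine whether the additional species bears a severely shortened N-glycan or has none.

Band positions arise from a protein's mass together with its shape, charge and SDS binding. A very small modification may thus be visible on one gel and hidden on another. In particular, the 203 Da GlcNAc that Endo H leaves can keep a membrane protein of this size detectably above its PNGase F product. Because support for this is narrow and qualitative, we will use that pair to test our resolution before classifying anything.

Reference samples will come from the GnTI-deficient membranes, whose glycans are Endo H-sensitive. We will solubilise them in 1% SDS at room temperature to limit aggregation, then prepare untreated, Endo H and PNGase F aliquots. The last will receive nonionic detergent before enzyme. Digestion will continue until no starting band remains.

Each gel will carry those three aliquots in sequence, with the glucose-deprived sample directly after PNGase F. Loading will be titrated until the relevant bands are thin and comparable in signal.

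The decisive acceptance criterion is that the Endo H product runs above the PNGase F product on repeated gels, with both below the untreated band. If this fails, we will state that our gels cannot discriminate one sugar from none, and we will draw no conclusion from co-migration.

If the criterion is met, we will compare the additional band with both references. Alignment with the PNGase F product will be reported as supporting the absence of N-glycan. A slightly higher position will be reported as suggesting residual sugar.

We will separately digest the glucose-deprived sample with PNGase F. A downward shift of the additional band will confirm an N-glycan. An absent shift will count as inconclusive by itself, since the change could be too small or the remnant could be a resistant single GlcNAc.

Our report will note that PNGase F replaces the glycosylated asparagine with aspartate, so its product may migrate differently from protein that was never glycosylated. Any claim about which sugars remain will require mass spectrometry or NMR.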